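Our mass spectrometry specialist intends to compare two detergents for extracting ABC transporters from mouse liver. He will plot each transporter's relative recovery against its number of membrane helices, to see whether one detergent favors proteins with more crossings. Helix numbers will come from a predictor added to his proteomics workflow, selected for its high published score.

The horizontal axis needs attention. Some predictors that score well overall get about half the helix counts wrong in one group of human G protein-coupled receptors, which is reason to check ABC transporters too. Findings are inconsistent across labs, down to which tool wins. To rely on his predictor, he should run it and two or three rivals through his workflow on about 50 well-characterized family members, seeking around 90% agreement and no failing subfamily. For this plot, I recommend curated counts, supplemented by the evidence-constrained consensus CCTOP.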